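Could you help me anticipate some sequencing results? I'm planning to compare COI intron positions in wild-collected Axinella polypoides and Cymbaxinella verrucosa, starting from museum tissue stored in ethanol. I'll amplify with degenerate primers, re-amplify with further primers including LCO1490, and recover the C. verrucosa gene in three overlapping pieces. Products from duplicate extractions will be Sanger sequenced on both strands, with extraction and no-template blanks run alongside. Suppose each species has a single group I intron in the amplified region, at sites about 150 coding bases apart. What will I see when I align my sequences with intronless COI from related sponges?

Let's draw the coding sequence as a line and ask what could distort it. Two PCR rounds can amplify traces of organisms living inside a sponge, and blanks won't reveal those. However, a contaminant would have to dominate the product in both extractions, despite sponge mitochondrial DNA probably being far more abundant. We also read the exons joined to each intron, so a fungal or other foreign source should be evident from those flanks. Sponge-like exons and matching overlaps make misattribution unlikely.

Next we compare lengths. A group I intron carrying a homing endonuclease gene is roughly 1 kb, so a 600-base coding target becomes about 1.6 kb. Museum DNA may be fragmented, and Sanger reads give roughly 700 to 900 good bases. We may therefore need shorter amplicons or internal primers, but this affects recovery without moving the insertion sites. Any alignment ambiguity at a junction should span only a few bases, far short of 150.

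So we should see well-aligned COI exons interrupted by two separate insertion blocks, each probably several hundred bases to over a kilobase long. At one site, only A. polypoides has extra sequence, while C. verrucosa and the references show a gap. At the other, about 150 coding bases or 50 codons away, the pattern reverses between the two species. Removing each intron should restore a continuous reading frame under the sponge mitochondrial code, and we can then number both sites against one intronless reference.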